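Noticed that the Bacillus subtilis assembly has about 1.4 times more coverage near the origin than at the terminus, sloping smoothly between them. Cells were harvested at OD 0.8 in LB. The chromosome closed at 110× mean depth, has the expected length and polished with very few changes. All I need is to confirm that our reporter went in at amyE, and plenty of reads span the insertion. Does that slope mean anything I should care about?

No, that slope is normal for growing cells. At OD 0.8 in LB, B. subtilis is still replicating its chromosome, so the population holds more copies of the DNA near the origin than near the terminus. A smooth 1.4-fold gradient is unremarkable, and it doesn't affect your assembly or the insertion call.

To finish the confirmation, align the assembled locus to your intended design. Check that the reporter and marker sit between the two amyE arms, that the promoter and coding sequence match, and that the spanning reads continue into chromosomal sequence beyond both arms. Also search the assembly for the vector backbone, since its absence distinguishes the double crossover you want from integration of the whole plasmid.

If those match, the strain is confirmed and you can freeze it and carry on without more sequencing.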